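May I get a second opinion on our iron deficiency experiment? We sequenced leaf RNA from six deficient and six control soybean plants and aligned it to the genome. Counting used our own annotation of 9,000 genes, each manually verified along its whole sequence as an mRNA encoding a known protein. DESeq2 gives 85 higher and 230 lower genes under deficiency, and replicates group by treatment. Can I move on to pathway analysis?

Yes, go ahead. A lopsided soybean list deserves a closer look when it comes from the full Wm82.a2 annotation, where dozens of ribosomal DNA segments count as genes and can shift together with residual rRNA. You counted only sequence-verified mRNAs, so those models cannot be among your hits.

Report the 85 higher and 230 lower genes as they stand. Test each direction for pathway enrichment, use the genes from your curated set that were actually tested as the background, and correct for multiple testing.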